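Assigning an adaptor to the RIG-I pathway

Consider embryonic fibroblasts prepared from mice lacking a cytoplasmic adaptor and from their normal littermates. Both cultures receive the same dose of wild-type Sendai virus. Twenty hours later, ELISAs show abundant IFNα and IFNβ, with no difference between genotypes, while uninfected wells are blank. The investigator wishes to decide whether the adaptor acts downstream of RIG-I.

Such data arise either because the adaptor is unnecessary or because wild-type Sendai conceals its partial contribution. Strong induction cannot distinguish these cases. To separate them, compare the original virus with established strains lacking the C or V interferon antagonist, at matched dose and time. Add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Alongside interferon and IRF3, measure IL-6 and IκBα transcripts for NF-κB, and early non-α4 IFNα transcripts for IRF7. Confirm deficits by restoring the adaptor. How often concealment occurs is unknown, so reserve "dispensable" for cells that respond normally throughout.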